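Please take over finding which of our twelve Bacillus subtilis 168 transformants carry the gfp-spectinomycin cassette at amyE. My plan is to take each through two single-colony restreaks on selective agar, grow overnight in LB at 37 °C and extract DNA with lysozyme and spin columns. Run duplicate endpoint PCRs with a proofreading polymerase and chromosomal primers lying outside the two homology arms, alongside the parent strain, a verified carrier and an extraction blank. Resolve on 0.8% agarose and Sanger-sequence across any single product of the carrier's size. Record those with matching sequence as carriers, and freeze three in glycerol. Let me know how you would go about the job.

The band in this PCR reports the distance between two chromosomal sites, so I would first ask whether anything other than the intended replacement could give the carrier's size. A spontaneous spectinomycin-resistant mutant, or a clone with the cassette only elsewhere, would give the short parental band. A single crossover at amyE would put the whole plasmid between the primers, giving a much larger product or none. Leftover donor plasmid lacks the primer sites because they lie outside the homology arms. None of these should pass as a carrier.

Mixed colonies are possible after transformation, but two selective restreaks should resolve them. The shorter parental template also tends to amplify better, so an appreciable mixture should show a second band and fail your single-product rule. Contamination with the verified carrier's DNA could give the right sequence, but a non-carrier would still contribute its own parental band, and the extraction blank checks for contamination in shared reagents.

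A true carrier could be missed if the long product amplified poorly. However, a few kilobases is comfortable for a proofreading polymerase on column-purified DNA, and the verified carrier tests that length directly. Since the parental locus also gives a band, an empty lane means an unresolved clone. A starch plate would only report loss of amylase, adding little to sequence that identifies the insert and its position. The PCR cannot exclude an additional copy elsewhere, but your question is whether the cassette is at amyE.

I would go ahead as planned: restreak all twelve twice, extract DNA, run the duplicate PCRs with your three controls, and sequence across each single product of the carrier's size. I would then record the matches as carriers and freeze three. I am confident that the risk of a wrong assignment is low.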